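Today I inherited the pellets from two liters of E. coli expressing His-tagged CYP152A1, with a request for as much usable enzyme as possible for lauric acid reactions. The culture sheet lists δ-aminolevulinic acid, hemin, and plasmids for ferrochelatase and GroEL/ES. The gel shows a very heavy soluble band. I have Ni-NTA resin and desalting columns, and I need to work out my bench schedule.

I could finish in a day, but that heavy band says nothing about heme. Even with everything on the culture sheet, something like half the enzyme may be apoprotein, and nickel will collect it along with the rest. Much of it will take up hemin in the lysate. That should give me about one and a half times the holoenzyme, so I am booking two days.

1. I will lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuge.
2. I will add polyethylenimine to 0.1% (v/v), spin down the nucleic acids, and keep the supernatant, reserving a little to purify untreated.
3. I will measure total lysate protein and multiply its mass by 0.02 to get the hemin mass. If I have 60 mL at 15 mg/mL, that means 18 mg.
4. I will dissolve the hemin freshly in a little dilute NaOH, drip it in with stirring, and recheck the pH.
5. I will incubate for 16 hours, which is the step that earns the extra yield. Gentle mixing in darkness at 4 °C, like the NaOH stock, is simply customary practice.
6. I will centrifuge and discard the precipitate.
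7. I will load Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt into 50 mem sodium phosphate (that is, 50 mM) and 300 mM NaCl, pH 7.5. Both columns remove leftover hemin.

For occupancy, I will divide moles of heme by pyridine hemochromagen by moles of enzyme by Bradford. About three-quarters is the expected ceiling, so I won't incubate again. I will look for a Soret peak at 415-416 nm and bands near 536 and 571 nm. Nonspecifically bound hemin inflates the heme figure, so I also need a fatty acid shift toward 390 nm and turnover per heme.

These conditions have not been optimized. Comparing occupancy and total activity with my reserved portion will show whether they helped.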